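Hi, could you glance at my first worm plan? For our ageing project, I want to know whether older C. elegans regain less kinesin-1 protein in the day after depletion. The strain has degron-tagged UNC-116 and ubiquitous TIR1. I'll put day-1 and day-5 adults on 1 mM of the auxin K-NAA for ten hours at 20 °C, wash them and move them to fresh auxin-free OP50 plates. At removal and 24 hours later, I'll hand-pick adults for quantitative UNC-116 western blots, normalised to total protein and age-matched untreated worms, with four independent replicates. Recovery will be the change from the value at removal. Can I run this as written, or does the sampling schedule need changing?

Your blots will measure UNC-116 abundance at two moments, and your question concerns the net amount regained between them. That is a close match. Intermediate samples would be needed to distinguish a delayed start from slower accumulation, but you have not asked for a rate or a mechanism.

The most obvious weak link is that washing does not instantly stop degradation. Residual K-NAA could keep TIR1 active, and older worms might clear it differently. That would matter for a claim about protein synthesis, but it remains part of how much protein they regain after this treatment. Could it leave both ages at the floor? It is possible, though a full day on fresh plates is a reasonable window for at least partial recovery from a water-soluble auxin. Complete recovery is unnecessary, and a later sample would answer a different question.

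Unequal depletion is another candidate, since ten hours may not remove the same fraction at both ages. Your removal samples measure this directly, and subtracting them prevents leftover protein from being counted as recovered. Age-matched untreated worms account for ordinary changes in abundance over the same period, while total protein avoids relying on a housekeeping band that changes with age.

Progeny could seriously distort a whole-plate harvest, particularly from young adults, but hand-picking excludes larvae and laid eggs. Embryos inside the mothers still contribute, so this is a whole-animal measurement, which suits the question as posed. Four independent replicates are reasonable for a substantial difference on a quantitative western, and spreading the same picking effort across more times would weaken the comparison you care about.

Run it as written, sampling at removal and 24 hours later. I am fairly confident that this schedule gives a fair test of whether older adults regain less UNC-116 in that day, and I see no reason to add time points.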